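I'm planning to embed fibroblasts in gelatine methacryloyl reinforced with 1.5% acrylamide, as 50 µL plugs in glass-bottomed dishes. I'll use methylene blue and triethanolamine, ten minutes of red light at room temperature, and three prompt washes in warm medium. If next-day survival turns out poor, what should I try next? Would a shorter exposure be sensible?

You are relying on a brief reaction to lock away a small poisonous molecule. Gels can form at low conversion, however, and whatever hasn't joined the network remains available to cells until washing carries it off. Much of your acrylamide could be in that state. Cutting the light would leave still more, and you might abandon the recipe without addressing what killed the cells.

I'd try temperature next. With the related monomer dimethylacrylamide, most can be left after a short cure, and rapid warm washing is inadequate protection. Cold sharply reduces its toxicity, probably by delaying uptake. Whether acrylamide behaves likewise needs testing.

Split a batch between your present method and a 4 °C cure. Wash the cold plugs twice, ten minutes each, in 3 mL of 4 °C medium, and let them warm only once they are in a fresh change. Stain on days 0, 1 and 7. If cold protects, those plugs should fare better once delayed deaths have appeared. Standardise the time spent chilling and measure stiffness in both sets, because precooled gelatine methacryloyl sometimes cures into a stiffer gel.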